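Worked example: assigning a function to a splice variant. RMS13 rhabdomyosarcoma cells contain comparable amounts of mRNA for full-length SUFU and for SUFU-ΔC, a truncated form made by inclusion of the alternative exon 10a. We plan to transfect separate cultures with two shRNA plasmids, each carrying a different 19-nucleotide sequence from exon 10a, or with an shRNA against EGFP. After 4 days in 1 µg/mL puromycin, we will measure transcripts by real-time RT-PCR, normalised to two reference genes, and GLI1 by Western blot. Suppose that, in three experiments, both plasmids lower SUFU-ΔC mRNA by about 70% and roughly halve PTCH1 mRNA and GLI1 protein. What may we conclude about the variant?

Let's follow the RNA from the gene. Both SUFU forms come from one precursor, which contains exon 10a before splicing. Could our hairpins therefore deplete full-length SUFU too? They act mainly on mature cytoplasmic RNA, where only the variant retains that exon, so substantial loss is unlikely. Moreover, full-length SUFU represses GLI, and losing it should raise PTCH1 and GLI1. To explain our fall, we would need full-length SUFU to increase, which exon 10a targeting gives us little reason to expect and our transcript measurements can check.

Next, each hairpin could bind unrelated messages, and puromycin leaves us measuring only selected cells. But two different sequences would have to produce the same off-target effect on both readouts, which is unlikely. The EGFP control undergoes the same transfection, hairpin processing and selection, and two reference genes guard against a general loss of RNA.

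Then we reach translation. Comparable mRNA levels need not mean comparable protein levels, because a truncated protein may be unstable. That limits what we can say about mechanism: we have not shown that SUFU-ΔC protein is abundant enough to compete with full-length SUFU. It does not undo the observation that removing about 70% of the variant message lowers pathway output. PTCH1 is a GLI target, so its fall alongside GLI1 protein gives us a coherent result.

We may conclude that endogenous SUFU-ΔC expression supports GLI1 levels and Hedgehog target expression in RMS13 cells, opposite in direction to the familiar repressive role of full-length SUFU. Partial depletion roughly halves that output. Whether the variant stabilises GLI1, opposes full-length SUFU or acts indirectly remains open, and rescue with an shRNA-resistant coding sequence would be the natural way to assign the effect to the protein itself.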